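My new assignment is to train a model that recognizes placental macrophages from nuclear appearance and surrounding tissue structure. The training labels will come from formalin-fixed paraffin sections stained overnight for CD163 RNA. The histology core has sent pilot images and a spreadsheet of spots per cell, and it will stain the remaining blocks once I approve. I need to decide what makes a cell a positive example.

These spots arise when probe pairs bind RNA and trigger fluorescent hairpins to polymerize, a process called hybridization chain reaction. With 60 nM of each hairpin left overnight, signal can also form where no target lies. My spreadsheet cannot distinguish the two, so simply thresholding it could teach the model wrong labels. Requesting a quicker reaction would make true spots harder to see against placental autofluorescence.

I will ask the core to try a tenth as much hairpin, 6 nM each, still for 12 to 16 hours. That is a 500-fold dilution of the 3 µM stocks. The reported improvement has a single source and no measured magnitude, so I want adjacent sections at 6, 20 and 60 nM, each matched by one without probes to estimate false labels. I will approve the lowest concentration that keeps recognizable villous macrophages positive.

After that, I will remove cells visible in a dye-free channel, label the high tail of the counts, and review those cells by eye before training.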